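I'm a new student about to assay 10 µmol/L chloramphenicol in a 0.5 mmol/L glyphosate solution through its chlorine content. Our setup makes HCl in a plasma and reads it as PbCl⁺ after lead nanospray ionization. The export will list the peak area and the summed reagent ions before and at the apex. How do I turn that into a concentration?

Don't scale by those reagent ion readings. In this mixture they fall nearly a third, while PbCl⁺ area falls about a tenth, so you'd report roughly 30% more than you added. The reason is unsettled.

Inject solvent and glyphosate solution, each with and without 20 µmol/L added chlorine. Subtract each unspiked area from its partner, then divide the glyphosate difference by the solvent difference. This measures suppression directly, though better accuracy isn't proven. If the ratio is outside your tolerance around one, calibrate in glyphosate solution and subtract its blank.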